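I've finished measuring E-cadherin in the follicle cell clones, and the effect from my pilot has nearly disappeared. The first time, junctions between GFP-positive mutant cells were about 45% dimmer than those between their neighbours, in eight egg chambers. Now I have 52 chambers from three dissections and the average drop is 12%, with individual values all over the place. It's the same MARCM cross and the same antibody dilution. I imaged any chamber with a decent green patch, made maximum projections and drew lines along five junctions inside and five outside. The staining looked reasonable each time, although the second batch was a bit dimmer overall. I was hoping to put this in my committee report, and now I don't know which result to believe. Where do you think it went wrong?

My best bet is that taking any green patch mixed in older chambers where some green cells aren't mutant. With actin-Gal4, MARCM GFP can leak from about stage 6, probably because Gal80 no longer fully represses Gal4. That would shrink and scatter your effect. The leak's extent is uncertain, especially with other drivers, so check each stage in matched flies lacking FLP.

Small, young clones can also retain wild-type protein, and E-cadherin changes with stage and position. Eight chambers can easily overestimate an effect, so I wouldn't trust either number yet.

Maximum projections are the next suspect. They favour bright pixels and can include germline signal, obscuring junctional differences. The dimmer batch matters less with internal controls, unless you skipped background subtraction, which pulls ratios towards one.

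You can probably sort this out from your existing stacks. First plot each chamber's mutant-to-neighbour ratio by dissection, stage and clone size, and check the intervals after heat shock. See whether the effect returns in chambers before stage 6. Then remeasure the pilot and about ten new chambers under coded names. Sum a fixed few slices around the adherens junctions, keep line width constant, subtract background, and exclude clone borders and saturated junctions. If the datasets converge, measurement was the problem, and you should redo all 52. If only comparable clones agree, it was sampling. Confirm any such subgroup in a fresh dissection with criteria set beforehand, using a Gal4-independent marker for later stages. If neither helps and leak is excluded, the effect is probably small.

For the committee, show every chamber by stage, coloured by dissection, with the three means and the pilot separately. Describe it as a preliminary, variable reduction, with genotypes unconfirmed from stage 6 onward.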